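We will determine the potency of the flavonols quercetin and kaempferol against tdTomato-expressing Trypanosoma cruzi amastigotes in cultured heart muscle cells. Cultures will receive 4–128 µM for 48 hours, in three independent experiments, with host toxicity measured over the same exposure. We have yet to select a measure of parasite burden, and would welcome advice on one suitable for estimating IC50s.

Review: The customary objection is that host damage could pass for antiparasitic activity, but your parallel toxicity assay addresses that. My concern is that the obvious readout uses light, and the test substances can emit some themselves. Where a treatment changes a specimen's own signal, untreated blanks miss the change and the target gets the credit or blame. Crosslinking in silk and tissue gels, for example, reads too low because the reagents diminish the tissue's fluorescence while creating fluorescent bonds.

In your cultures the background would probably move upward. Muscle cells holding flavonol would look as though they still held parasites, and you would report inflated IC50s, or none.

A red reporter is no guarantee. In Leishmania-infected macrophages, related flavonol aglycones can obscure tdTomato at tens of micromolar, even after washing and blank subtraction. Spectral overlap from retained compound is the likely explanation, though unproven, and your compounds and cells need their own test.

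Please make stained counts the primary endpoint. Treat chamber slides, stain with Giemsa, count amastigotes in 200–500 cells per culture, and fit IC50s to parasites per cell relative to vehicle. If you also want plate fluorescence, read washed, uninfected cells at each concentration of each compound. Keep only doses where that background lies within vehicle variation and the infected wells show no rise with dose.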